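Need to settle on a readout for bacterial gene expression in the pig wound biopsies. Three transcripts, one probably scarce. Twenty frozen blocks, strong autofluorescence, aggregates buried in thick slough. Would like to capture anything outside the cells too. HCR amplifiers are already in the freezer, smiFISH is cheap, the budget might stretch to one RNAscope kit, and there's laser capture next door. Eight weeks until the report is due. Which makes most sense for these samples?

I'd use HCR. It gives you amplification against the autofluorescence, its small components penetrate slough reasonably well, and you already own the amplifiers. Order split-initiator probes now, ideally 20 or more pairs per transcript and as many as fit on the scarce one. Put that one in far-red, and reserve green for bright 16S rRNA.

Spend weeks two and three piloting two blocks. Cut 10 µm sections, fix in 4% paraformaldehyde, and titrate lysozyme from 1 to 10 mg/ml, adding lysostaphin for staphylococci. Hybridise and amplify overnight each. Include an expressing culture, uninfected tissue, and hairpin-only and RNase controls.

For extracellular signal, compare an unpermeabilised neighbouring section, since permeabilisation can release or remove RNA. If your organism is Pseudomonas aeruginosa, extracellular DNA can hide matrix mRNA from probes, so also pretreat sections with 0, 0.05 and 0.1 mg/ml RNase-free DNase I (30 minutes, 37°C). Fixed tissue may respond differently, so counterstain DNA and choose the lowest dose giving signal on continuous fibres. Only trust spots outside cells if they exceed identically digested controls, including sense probes, because probes can also bind extracellular DNA. RNase won't settle this, since DNA-bound RNA can resist RNase A.

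Decide at the end of week three, leaving time to process all twenty. If only the scarce transcript fails, buy RNAscope for that, checking custom probe lead times today. If imaging fails generally, use laser capture with RT-qPCR, which is sensitive but won't separate intracellular from extracellular RNA. Save sections on membrane slides at −80°C as you cut. I'd skip smiFISH, which is probably too dim here.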